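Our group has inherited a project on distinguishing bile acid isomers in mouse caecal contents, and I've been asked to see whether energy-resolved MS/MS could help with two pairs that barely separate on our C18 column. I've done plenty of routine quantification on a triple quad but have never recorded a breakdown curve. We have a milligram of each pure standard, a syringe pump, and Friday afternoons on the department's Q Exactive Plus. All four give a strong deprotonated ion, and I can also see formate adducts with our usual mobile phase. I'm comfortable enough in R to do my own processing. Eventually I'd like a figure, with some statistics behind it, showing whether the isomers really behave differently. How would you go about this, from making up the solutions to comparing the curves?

I'd infuse each standard separately, record breakdown curves for the deprotonated ion, and repeat on at least three Fridays, ideally five, after a pilot session.

- Make 1 mg/mL stocks in methanol and dilute to about 1 µM in mobile phase at the elution composition. Infuse at 5 to 10 µL/min, rinsing to background between compounds.

- Start in negative mode with 1 m/z isolation, 35,000 resolution, AGC 1e5 and a first mass of 50. Keep source settings fixed and in-source CID off.

- Scout NCE 10 to 120 in steps of 10, then use steps of 2 to 3 through the transition, averaging 20 to 30 scans each. Avoid stepped NCE, which blends energies. Unconjugated bile acids need high energies and may give few fragments, while conjugates mainly give shared ions at m/z 74 for glycine or 80, 107 and 124 for taurine.

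- Each Friday, make fresh dilutions, run all four in random order and repeat the first to check drift.

Convert to mzML with msconvert and read the files with Spectra in R. Express each ion as a fraction of the summed precursor and fragment signal. Check absolute intensities too, since precursors can vanish without giving detectable fragments. Fit a logistic curve to precursor survival for each compound and day, and extract the midpoint, E50.

Compare isomers with a t test paired by day, reporting the difference and its 95% confidence interval. Days are your replicates, as treating scans as independent exaggerates significance. Also test one fragment ratio chosen from the pilot, since ratios can differ when E50 doesn't. Plot daily points and fitted curves, with the paired differences alongside.

If the curves overlap, try the formate adducts, although they may just lose formic acid, and free formate is below your mass range. If they differ, test known mixtures and spiked caecal extract by LC at the best two energies. Should neither ion discriminate, swap methanol and acetonitrile or try a biphenyl column.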